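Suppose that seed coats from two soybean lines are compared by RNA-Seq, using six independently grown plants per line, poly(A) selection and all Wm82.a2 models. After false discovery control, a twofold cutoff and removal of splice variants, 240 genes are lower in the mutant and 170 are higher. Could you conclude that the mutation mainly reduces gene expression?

Model answer: Chance findings are the obvious concern, but independent replication and false discovery control address them. What remains is the assumption that each row is a distinct regulated gene. Rows that draw on a common source move in unison, and statistical filters accept them all because the difference behind them is consistent.

In Wm82.a2, dozens of supposed genes are ribosomal DNA segments that gather residual rRNA reads. If the mutant libraries hold less rRNA, perhaps because of extraction, these all appear repressed. Such a block can account for a quarter to a third of one direction, enough to erase this excess of 70.

The conclusion therefore has to wait until those models are counted separately. Find them by matching transcripts to nuclear and organellar rRNAs, starting at 90% identity over 100 bases. Compare rRNA read fractions between the lines, then normalize and test again without the flagged models. Present both sets of totals, and interpret only the imbalance that remains.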